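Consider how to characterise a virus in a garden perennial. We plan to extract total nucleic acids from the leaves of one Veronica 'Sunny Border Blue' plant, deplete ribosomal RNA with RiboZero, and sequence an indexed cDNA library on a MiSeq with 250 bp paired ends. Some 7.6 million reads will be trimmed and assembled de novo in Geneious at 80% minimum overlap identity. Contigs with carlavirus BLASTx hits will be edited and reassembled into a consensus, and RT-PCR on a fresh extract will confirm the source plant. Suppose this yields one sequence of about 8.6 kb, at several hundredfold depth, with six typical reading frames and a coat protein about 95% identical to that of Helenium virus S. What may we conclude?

We may conclude that the plant carries an isolate of Helenium virus S, and that we have its essentially complete coding sequence. The length and six reading frames fit a carlavirus, and 95% coat protein identity is well above the species boundary of about 80% amino acid identity.

Could sequencing or assembly errors have misled us? Random miscalls affect roughly 1% of bases or fewer, and at several hundredfold depth they are outvoted. A false join is unlikely with 250 bp paired reads spanning a small genome with little repetition, and it would usually disturb the length, gene order or reading frames, all of which are as expected. The 80% overlap setting could merge closely related variants, but their consensus would still belong to the same species. Finally, RT-PCR on a fresh extract ties the virus to this plant independently of the library.

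We can therefore report the sequence as the consensus of a Veronica isolate of Helenium virus S, with the exact termini left to RACE if they are needed.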